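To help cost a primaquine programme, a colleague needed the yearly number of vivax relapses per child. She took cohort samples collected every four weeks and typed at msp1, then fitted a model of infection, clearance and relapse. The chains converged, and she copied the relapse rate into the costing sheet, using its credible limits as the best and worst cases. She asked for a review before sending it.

First simulate this cohort with infections lasting up to several times the fitted duration, vary the relapse rate, and refit with unchanged priors. Cost every scenario that reproduces her estimates. With one locus, the model tends to chop long infections into short ones separated by supposed relapses, so duration and time to relapse both come out low. Her sheet therefore probably credits primaquine with preventing episodes that never occur, possibly even in her worst case. Unless the simulations recover long infections, she should call duration a probable minimum and the relapse count probably overstated.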